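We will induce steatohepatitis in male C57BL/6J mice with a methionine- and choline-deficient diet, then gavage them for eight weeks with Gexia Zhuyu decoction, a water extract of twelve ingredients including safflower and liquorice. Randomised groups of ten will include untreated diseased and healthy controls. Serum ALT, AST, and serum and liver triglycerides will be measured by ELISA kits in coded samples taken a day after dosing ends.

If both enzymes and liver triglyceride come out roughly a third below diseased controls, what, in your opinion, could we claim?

Randomisation, coded samples and both control groups make this a sound comparison, provided the diseased groups stay on the same diet and receive comparable handling. The diet normally raises aminotransferases and liver triglyceride substantially, so a one-third fall would be a meaningful but partial improvement. Ten mice per group can reasonably detect it if variation is moderate, and the estimates should carry confidence intervals.

Could the decoction shift the readings without improving the liver? Safflower contains pigments, and plant phenolics can interfere with peroxidase-based colour reactions. However, enough material would have to be absorbed, persist for a day after the last gavage and survive sample dilution to suppress the signals by a third. Most such compounds circulate at low concentrations by then, and ELISA washes remove unbound material before colour develops. Triglyceride kits are usually enzymatic and lack those washes, but the liver sample is extracted and diluted. Similar interference with two serum proteins and a tissue lipid is implausible. A direct effect on aminotransferase production would likewise leave the lower liver fat unexplained, while a real reduction in fat or enzyme leakage caused by liquorice or any other ingredient is part of the treatment effect.

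The measurements therefore support each other: lower ALT and AST indicate less hepatocyte injury, and lower liver triglyceride indicates less steatosis. Serum triglyceride should be read separately, since this diet impairs VLDL export and often lowers it. Claims about inflammation or fibrosis would need histology, and this model, which causes weight loss, says little about obesity-associated insulin resistance.

If the differences are statistically supported, you could claim that eight weeks of Gexia Zhuyu decoction reduced hepatic fat accumulation and biochemical markers of liver injury by roughly a third in male mice with steatohepatitis induced by methionine and choline deficiency.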